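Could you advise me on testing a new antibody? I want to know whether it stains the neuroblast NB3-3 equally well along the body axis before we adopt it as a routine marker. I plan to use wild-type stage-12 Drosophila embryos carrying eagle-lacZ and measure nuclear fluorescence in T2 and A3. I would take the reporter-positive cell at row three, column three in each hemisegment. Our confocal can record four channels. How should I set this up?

Give your spare channels to Msh and Deadpan, which picks out neuroblasts. Thoracic hemisegments contain five Eagle-positive neuroblasts, against four in the abdomen, and the extra, Msh-positive one occupies row three, column three. Your plan would therefore test the antibody on two different stem cells, and Eagle alone would not reveal this. In both segments, ignore the rear pair, NB6-4 and NB7-3, and find the remaining Eagle-positive neuroblast that lacks Msh. That is NB3-3, which in T2 lies just lateral to the extra cell. Judge your antibody on those nuclei.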